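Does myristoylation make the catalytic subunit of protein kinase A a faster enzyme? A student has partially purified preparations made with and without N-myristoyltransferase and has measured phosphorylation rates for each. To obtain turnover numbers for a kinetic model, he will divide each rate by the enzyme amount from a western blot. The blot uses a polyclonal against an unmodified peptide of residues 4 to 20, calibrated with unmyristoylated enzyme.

The antibody supplying the denominator binds beside the myristate. Such sera can nearly miss modified protein, even when it is denatured and the immunogen excludes Gly2.

If fully modified enzyme is detected with relative efficiency r, amount E reads as rE. Rate v then gives apparent turnover v/(rE), inflated by 1/r, so poor detection masquerades as activation.

Evidence is scant, so measure r by blotting equal amounts of mass-verified standards within the linear range and dividing modified by unmodified signal. Unless r is near one, determine E with a distant-epitope antibody.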